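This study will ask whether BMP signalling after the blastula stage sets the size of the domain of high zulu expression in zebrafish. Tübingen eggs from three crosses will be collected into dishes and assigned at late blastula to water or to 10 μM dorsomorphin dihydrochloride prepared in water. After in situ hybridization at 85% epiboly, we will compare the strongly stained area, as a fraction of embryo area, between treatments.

The primary analysis will use only embryos dechorionated before dosing. In such embryos this regimen produces moderate dorsalization. Embryos left in their chorions respond much less, a loss that is less firmly established but that could make a BMP-dependent domain appear unaffected.

Both arms will be dechorionated by the same person using the same technique. Treated dishes will receive 10 μL of 10 mM aqueous stock per 10 mL of medium, and control dishes will receive 10 μL of water. Exposure will continue until fixation.

Before zulu is measured, siblings from each cross will be examined for two signs of dorsalization: extension of strong aldh1a2 expression towards the ventral midline, and absence of ventral cyp26a1. Marginal and anterior neurectodermal cyp26a1 will be disregarded. We will then measure zulu area blind to treatment and calculate the treated-minus-control difference within each cross.

A weak response in any batch inadvertently dosed intact will count neither as a negative result nor as grounds for a higher concentration. That batch will be repeated at 10 μM with chorions removed.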